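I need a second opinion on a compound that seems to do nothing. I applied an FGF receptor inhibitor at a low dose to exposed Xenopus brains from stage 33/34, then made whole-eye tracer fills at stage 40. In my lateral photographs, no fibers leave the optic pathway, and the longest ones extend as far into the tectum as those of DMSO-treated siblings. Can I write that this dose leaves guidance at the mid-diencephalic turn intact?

First divide each tract's maximum width after the turn by its width at the turn. Take both measurements at right angles to the axons, on coded photographs with fixed landmarks and edge rules, and include all good fills. Guidance can fail without any straying: many fibers simply stop at the turn, while the longest still reach the tectum. Your present scores would miss that. Expect DMSO ratios of roughly one. If treated ratios are lower, confirm that the downstream tract has narrowed and that fibers terminate at the turn before reporting partial stalling.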